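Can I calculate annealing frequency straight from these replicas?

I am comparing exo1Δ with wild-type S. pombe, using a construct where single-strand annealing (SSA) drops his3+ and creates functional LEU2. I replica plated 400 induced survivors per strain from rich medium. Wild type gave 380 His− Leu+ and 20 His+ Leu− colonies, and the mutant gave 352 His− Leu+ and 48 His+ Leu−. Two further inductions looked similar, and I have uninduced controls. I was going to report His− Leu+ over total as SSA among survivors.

Your two classes add up to 400 in both strains, which means every colony that lost his3+ also grew without leucine. Your calculation is fine.

Replica scoring becomes risky when a resection or chromatin mutant gives His− Leu− colonies. Those can hold a correct SSA product despite failing to grow, so their junctions must be sequenced before anyone calls them end joining. You have no colonies in that class, so there is nothing to reassign. Your Leu− colonies still have his3+, which SSA would have removed.

The raw values are 380/400, or 95%, for wild type and 352/400, or 88%, for exo1Δ. Work out the same proportion for the other inductions, correct each for the His− Leu+ background in its uninduced control, and compare strains using the three independent inductions as your replicates.

Give survival alongside these figures, since a mutant can lose many cells while most of its survivors still use SSA. List the remaining colonies simply as His+ Leu−, because that phenotype can include cells that were never cut.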